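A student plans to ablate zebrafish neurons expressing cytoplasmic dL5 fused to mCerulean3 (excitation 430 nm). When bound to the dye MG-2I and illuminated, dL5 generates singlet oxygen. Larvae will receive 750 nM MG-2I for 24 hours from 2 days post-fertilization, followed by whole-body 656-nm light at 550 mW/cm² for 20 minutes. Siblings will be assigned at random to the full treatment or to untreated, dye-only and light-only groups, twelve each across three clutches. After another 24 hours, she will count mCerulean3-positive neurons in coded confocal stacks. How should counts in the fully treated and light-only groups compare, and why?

Killing requires dL5, MG-2I and red light together. A day of incubation allows dye to reach the neurons, and the illumination delivers 660 J/cm² to a small, largely transparent larva. Singlet oxygen should therefore damage expressing cells heavily, while light-only larvae lack the photosensitizer.

If the counts misled despite normal controls, the likeliest weak step would be equating lost fluorescence with death. Direct bleaching is implausible because mCerulean3 absorbs essentially nothing at 656 nm, and the light-only group would reveal it anyway. The controls could not reveal oxidation of mCerulean3 by singlet oxygen from its fused dL5, since that occurs only with full treatment. To hide a living neuron, however, this would have to destroy nearly all its tag, spare the cell and keep it undetectable through 24 hours of new protein synthesis. That combination is unlikely, and moderately dimmed survivors would still be counted.

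The opposite error would be counting fluorescent corpses as neurons. A day is generally enough for lethally damaged larval neurons to shrink, fragment or be cleared, so counting intact cell bodies should keep this error far smaller than the treatment effect.

Fully treated larvae should have markedly fewer mCerulean3-positive neurons than light-only siblings, whose counts should resemble those of the untreated and dye-only groups. The difference is best read as real neuronal ablation by singlet oxygen from illuminated dL5–MG-2I.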